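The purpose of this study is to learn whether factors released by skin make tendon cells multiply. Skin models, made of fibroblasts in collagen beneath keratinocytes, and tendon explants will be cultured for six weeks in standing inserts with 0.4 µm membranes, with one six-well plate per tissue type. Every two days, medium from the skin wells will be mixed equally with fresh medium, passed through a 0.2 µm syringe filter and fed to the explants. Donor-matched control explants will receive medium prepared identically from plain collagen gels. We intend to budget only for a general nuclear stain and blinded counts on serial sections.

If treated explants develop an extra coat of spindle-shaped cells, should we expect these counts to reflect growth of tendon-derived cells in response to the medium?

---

A coat of spindle-shaped cells could be either tendon cells or dermal fibroblasts, and a nuclear stain would not tell them apart. So I need to know whether skin cells have any route to the explants. Fibroblasts can leave collagen gels, and over six weeks a few might escape an insert and reach the collected medium. However, every transfer passes through a 0.2 µm filter. A fibroblast is over ten micrometres across, and its nucleus cannot squeeze intact through pores anywhere near that small. The tissues also occupy separate plates, which removes splashing between neighbouring wells as a route. A marker of cell origin would therefore add little.

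Could the coat simply be a response to culture? Tendon surface cells often multiply after cutting and loss of mechanical load. But donor-matched controls undergo the same injury and unloading, and their medium has the same collagen exposure, dilution and filtration. An extra coat would therefore point to something the skin models did to the medium. They will consume some nutrients, but adding half fresh medium every two days limits that, and depletion would more likely reduce growth than imitate it.

I also wonder whether cells could merely move outward from the core. That would enrich the surface while depleting the interior, leaving the total unchanged. Serial sections show both compartments, so the planned counts can distinguish redistribution from a net gain. Better survival could contribute to a difference, but it would hardly build new layers over a similarly populated core without division. Nuclei cut across adjacent sections should affect both groups similarly, and blinding protects against selective counting.

Yes, I would expect higher counts accompanying an extra coat to reflect growth of tendon-derived cells in response to the conditioned medium. I am very sure about their origin, since the explant is the only plausible source of living cells in those wells, and reasonably sure about the growth interpretation. Go ahead as planned.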